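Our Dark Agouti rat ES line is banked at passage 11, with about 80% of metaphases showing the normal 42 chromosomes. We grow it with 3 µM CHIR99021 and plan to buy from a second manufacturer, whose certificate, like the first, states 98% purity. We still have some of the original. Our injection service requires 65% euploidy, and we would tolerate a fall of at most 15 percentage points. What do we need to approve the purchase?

Each mitosis risks missegregation, and aneuploid daughters often keep dividing. Cell counts can therefore stay normal while euploidy falls. A different CHIR99021 source can double aneuploidy, or worse, in about three passages. Impurities might be responsible, although this is unproven, and matching certificates cannot exclude the effect. We must therefore observe chromosomes.

Final euploidy reflects the starting cells, their handling and the inhibitor. To isolate the last, split one karyotyped vial, vary only the source, and grow for at least three 48-hour passages. Since chromosome losses are inherited, keep the working stock unexposed.

Each G-banded metaphase is either euploid or not, so a fraction p from n cells has variance of approximately p(1 − p)/n. Independent variances add, giving d = p_old − p_new the 95% margin

m = 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

With both fractions near 0.8 and 55 cells each, m is about 0.15, so our tolerance may require more cells. This covers counting error alone, which makes a second thaw worthwhile. Approve only if p_new ≥ 0.65 and d + m < 0.15.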